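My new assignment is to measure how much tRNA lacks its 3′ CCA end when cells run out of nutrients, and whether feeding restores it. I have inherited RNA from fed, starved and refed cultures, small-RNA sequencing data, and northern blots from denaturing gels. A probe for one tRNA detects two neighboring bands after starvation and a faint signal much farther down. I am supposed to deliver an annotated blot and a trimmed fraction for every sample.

It is tempting to write "trimmed" beside the lower of the two neighbors. But losing three nucleotides changes a tRNA's length by only about 4%, and other influences on mobility can outweigh that. The best documented example is threonine tRNA from starved Trypanosoma brucei, whose tailless form lies above the intact form on 8% polyacrylamide with 7 M urea. Hairpins that withstand urea might explain it, but nobody is sure. Outside those conditions, the direction has to be measured.

I will begin with a single gel carrying the fed, starved and refed RNA, probed for the tRNA body. That shows which band follows nutrient status.

Next I will sort the reads into full, partial and absent tails, making sure the aligner does not discard or clip the tail because it is missing from the genome. Tailless reads increasing as an upper band emerges would point to trimming. I will not expect the numbers to match, given library bias.

Most of my effort belongs in a direct end test. I will strip off the amino acids, then join an adapter to the RNA using a splint that pairs with the complete tail. Only the intact species should be carried up the gel. As a fallback, CCA-adding enzyme should convert the trimmed species to the mature band, even if that means it runs faster.

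Two other explanations need controls. Mild alkali will remove a shift due to charging, and leader or trailer probes will reveal a precursor. Transcripts made with and without the tail will be my markers, though their lack of modifications makes them supporting evidence only.

I will annotate the blot only when the ends, sequencing and time course tell the same story. The fraction is then trimmed intensity over the sum of trimmed and intact intensities. The distant signal, probably a tRNA half that can linger after refeeding, stays out of both terms.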